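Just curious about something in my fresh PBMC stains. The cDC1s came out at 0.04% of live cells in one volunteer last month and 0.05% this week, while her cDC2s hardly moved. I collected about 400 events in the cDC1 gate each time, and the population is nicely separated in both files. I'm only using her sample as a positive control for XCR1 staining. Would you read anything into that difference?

No, I wouldn't read anything into it. Both values are typical for cDC1s in healthy PBMCs, and a shift from 0.04% to 0.05% is well within what you'd expect from two bleeds prepared and stained a month apart.

With 400 events, counting error alone is about 5%, or roughly 10% either way as a 95% interval for each measurement. That may not account for the whole gap, but rounding could be exaggerating it, since 0.044% and 0.046% would display as your two numbers. Add small differences in the Ficoll preparation, the live gate and the time of the draw, and there's nothing left that needs explaining. The steady cDC2s don't change that, because they're more plentiful and so measured more precisely, and the two subsets needn't move together.

For an XCR1 positive control, what matters is that the cDC1s stain clearly and separate from the negative cells, which they did both times. Her sample is doing its job, so I'd carry on using it. If you want something to track between runs, XCR1 median fluorescence on the cDC1s relative to a negative population, at the same instrument settings, will tell you more about the stain than their frequency will.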